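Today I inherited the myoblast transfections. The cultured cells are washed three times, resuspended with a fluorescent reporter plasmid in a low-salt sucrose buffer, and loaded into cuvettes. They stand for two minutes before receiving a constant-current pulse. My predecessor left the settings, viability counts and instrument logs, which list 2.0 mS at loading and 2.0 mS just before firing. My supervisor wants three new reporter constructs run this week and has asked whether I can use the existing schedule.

Sucrose followed by a wait makes me stop and think. In living muscle, I would pulse as soon as the injection finished. There the sugar lowers conductance and raises the voltage at a given current, but a good part of that drop disappears in a minute, and none remains by about five. The likely reason is that tissue supplies ions while the injected fluid spreads away.

My cells are washed and sitting in a cuvette. The buffer has nowhere to go, and there is no surrounding tissue to replenish the salt. Cells can leak some ions themselves, but the log shows the same conductance at both ends of the wait. The field at firing relative to the field I would get at loading is G_loading/G_firing = 2.0/2.0 = 1. Hurrying would gain me no field.

I will tell my supervisor that the schedule stands. All three constructs will get the same washes, two-minute stand and current, and I will score fluorescence and viability in the normal way.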